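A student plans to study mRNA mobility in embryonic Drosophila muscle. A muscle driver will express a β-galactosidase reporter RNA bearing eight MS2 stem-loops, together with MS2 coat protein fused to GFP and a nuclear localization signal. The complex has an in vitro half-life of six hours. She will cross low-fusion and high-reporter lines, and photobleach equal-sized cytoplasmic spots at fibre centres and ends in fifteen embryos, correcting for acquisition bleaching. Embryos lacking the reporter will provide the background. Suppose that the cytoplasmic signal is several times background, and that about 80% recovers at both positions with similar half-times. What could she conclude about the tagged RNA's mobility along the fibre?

Let's start with what is glowing, since free coat protein would also recover after bleaching. Our background embryos have no RNA to bind, so is their free pool the same as ours? Probably not exactly, but with little fusion protein and plenty of reporter, binding should deplete that pool, and the localization signal sends what remains to the nuclei. The control is therefore more likely to overestimate free protein. With signal several times background, that fraction is too small to explain 80% recovery. Nor should swapping of bleached protein on stationary RNA explain it, because a six-hour half-life would have to shrink to minutes or less in the embryo.

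Could that same localization signal trap the RNA in nuclei? It might retain some, but we see a strong, reporter-dependent cytoplasmic signal, so plenty gets out. Retention would reduce our signal without making the exported RNA look mobile.

Now we compare the positions. Equal spots don't guarantee equal surroundings, because a spot against the fibre tip refills from fewer directions. That could shift the half-time by up to roughly twofold and blur a modest difference, so we keep spots a little inside the tip. It wouldn't make anchored RNA recover.

So she can conclude that most of the tagged cytoplasmic RNA is mobile, with similar local mobility at centres and ends and no sign of substantial extra anchoring at the ends. The remaining 20% or so is immobile or slow on this timescale. Recovery alone doesn't distinguish diffusion from active transport, or show that individual RNAs travel the whole fibre.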